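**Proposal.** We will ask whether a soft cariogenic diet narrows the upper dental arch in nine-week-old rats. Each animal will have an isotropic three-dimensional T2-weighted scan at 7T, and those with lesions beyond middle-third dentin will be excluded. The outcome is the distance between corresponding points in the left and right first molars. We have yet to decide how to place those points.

**Review.** Head tilt is the obvious concern, but isotropic volumes let you measure in three dimensions however the animal lies.

The natural landmarks are the bright pulp horns, which means relying on a conspicuous signal in teeth that may be diseased. Such a signal misleads if it also occurs in health and is used to make a diagnosis. Horns are bright in sound young molars and look similar under moderate caries, so anyone scoring them for pulpitis would collect false positives.

Here you ask only where each horn is. A few inflammatory cells may or may not be present, but they won't change the distance across the palate.

Use the ordinary landmark method. Mark the center of the same mesial horn in each first molar, with the reader blind to diet, calculate the straight-line distance, and compare the groups using one width per rat.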